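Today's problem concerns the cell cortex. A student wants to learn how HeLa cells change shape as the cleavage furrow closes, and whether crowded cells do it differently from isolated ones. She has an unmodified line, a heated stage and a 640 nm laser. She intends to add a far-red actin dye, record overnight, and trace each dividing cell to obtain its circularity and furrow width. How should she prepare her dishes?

A quick attempt with SiR-actin could give her lumpy cells and faint furrows, which she might mistake for biology. That dye grips filaments and stabilises them. Six hours at just 100 nM can leave HeLa cells with blebs and actin clumps. Boost the labelling with verapamil, and blebs can come within the hour. They add perimeter, so circularity, 4π × area / perimeter², should fall, even while cells divide on schedule.

What she needs is SiR-XActin, whose grip is about a hundredfold weaker. The working range is 0.5–1 µM, and she should begin at 1 µM. She gives it two hours at 37°C, without verapamil, and leaves it in the dish throughout, since washing removes the signal.

This advice rests mainly on the developers' qualitative observations, so she first rehearses the full exposure. She finds the lowest dose that outlines most cells, compares shapes with solvent-only cells in transmitted light, and looks for clumps and thick fibres. Fleeting polar blebs at anaphase are expected. Widespread interphase blebbing is a warning.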